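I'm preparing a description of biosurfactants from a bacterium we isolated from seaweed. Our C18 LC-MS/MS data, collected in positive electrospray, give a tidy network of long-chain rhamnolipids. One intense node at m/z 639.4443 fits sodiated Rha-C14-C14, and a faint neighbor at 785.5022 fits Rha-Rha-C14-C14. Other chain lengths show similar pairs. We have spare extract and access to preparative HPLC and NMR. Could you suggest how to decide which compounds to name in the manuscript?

Most people would name every node with a good formula, or merge coeluting nodes under the heaviest ion. Both shortcuts can fail, because electrospray can apparently add rhamnose as well as strip it off. The added-sugar ions have correct masses and can enter networks. Naming them all could double your list, while treating them as parents would remove your real products.

1. Overlay extracted ion chromatograms for 639.4443 and 785.5022, then for every other same-chain pair separated by 146.0579 Da. This matters more than anything else.

2. Accept both members only when each has its own peak. The di-rhamnolipid should normally elute first. Your gradient must resolve genuine pairs for this test to work.

3. Where apex and shape coincide, count one compound. If the lighter ion dominates and the heavier has no separate peak, provisionally choose the mono-rhamnolipid. Repetition across congeners and in your preparative separation strengthens that choice.

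4. Establish the direction independently, since real di-rhamnolipids also shed sugar. Compare retention with both kinds of standard, and test whether similarly concentrated pure mono-rhamnolipid produces the heavier ion. Alternatively, purify the peak and count anomeric HSQC correlations. One rhamnose gives one, near 4.6–4.8 ppm and 99–100 ppm, although NMR can miss traces.

5. Use source experiments only as support. Dilution should, in principle, disproportionately weaken an ion made from two molecules. A lower cone voltage may preserve both real parents and source products, so it cannot decide.

6. Read chains from the accepted compound's MS/MS. A terminal saturated C10 unit is lost as 170.131 Da, so expect 226.193 Da for C14. The other chain follows by difference.

7. Name the accepted congeners, marking them putative without a standard or NMR, and list their coeluting partners as probable source artifacts.

Evidence for sugar addition is narrow and its mechanism is inferred, so include your checks from step 4. Finding no di-rhamnolipid would not show that your isolate cannot make it.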